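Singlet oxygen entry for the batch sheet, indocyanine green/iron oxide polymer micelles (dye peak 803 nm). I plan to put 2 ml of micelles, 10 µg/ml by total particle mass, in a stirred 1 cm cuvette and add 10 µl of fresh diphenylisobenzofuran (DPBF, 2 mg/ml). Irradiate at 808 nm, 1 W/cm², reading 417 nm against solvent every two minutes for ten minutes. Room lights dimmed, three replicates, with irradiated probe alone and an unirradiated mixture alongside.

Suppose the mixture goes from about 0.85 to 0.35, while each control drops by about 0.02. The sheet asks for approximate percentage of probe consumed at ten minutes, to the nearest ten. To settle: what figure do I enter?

Your reading against solvent includes both probe and micelles, so it helps to work out how much of the 0.85 belongs to DPBF. You are adding 20 µg to about 2 ml, giving roughly 37 µM. With an extinction coefficient of roughly 21,000 to 23,000 per molar per centimetre, that predicts about 0.8, which is nearly the whole starting signal.

The laser could bleach indocyanine green and change the micelles' own absorbance, which neither control would reveal. However, your 10 µg/ml is total particle mass. Even a generous 10% loading would give only about 1.3 µM dye, and it absorbs weakly at 417 nm, contributing roughly 0.01. Complete bleaching would barely register against a fall of 0.50.

Iron oxide and scattering also add a steady background, which makes the raw percentage a slight underestimate. With probably no more than a few µg/ml of oxide, I would roughly expect a few hundredths of an absorbance unit. The raw loss is 0.50/0.85, or 59%, and allowing for a control drift of 0.02 gives 56%. Subtracting a background of 0.05 then gives 0.48/0.80, or 60%, and even 0.10 gives 64%. The background would have to exceed about 0.11 to change the rounding, which is unlikely at this particle concentration when DPBF already accounts for so much of the signal.

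Enter approximately 60% of the probe consumed at ten minutes.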